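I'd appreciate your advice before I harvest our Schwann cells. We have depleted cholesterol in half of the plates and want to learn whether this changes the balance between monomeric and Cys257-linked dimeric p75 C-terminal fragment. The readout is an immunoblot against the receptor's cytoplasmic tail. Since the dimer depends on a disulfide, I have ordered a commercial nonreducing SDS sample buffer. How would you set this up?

Supplement that buffer with 1% β-mercaptoethanol for both groups, and keep heating and bench time uniform. Used as supplied, it can leave the fragment smeared, probably in aggregates, so monomer is undercounted and the cells look richer in dimer than they are. At 1%, the smear should resolve while the membrane-spanning Cys257 link holds, whereas the conventional 5% puts that link at risk. Only one lab's experience supports this concentration, so try spare lysate at 0%, 1% and 5% in well-separated lanes. Proceed once you see both bands cleanly.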